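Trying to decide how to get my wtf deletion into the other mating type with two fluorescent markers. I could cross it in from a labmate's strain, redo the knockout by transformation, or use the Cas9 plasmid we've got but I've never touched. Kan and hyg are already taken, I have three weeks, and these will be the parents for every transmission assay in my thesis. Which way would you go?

I'd cross it in, provided your labmate's strain shares your background. That takes about two weeks, whereas learning Cas9 could eat all three.

1. Mate for three days at 25°C and dissect about 20 tetrads, or screen 100 to 200 random spores. Screen more if markers are linked or an active copy of the driver will kill deletion spores.
2. Confirm both colours, mating type, deletion junctions and loss of the gene, using primers in unique flanks.
3. Sanger-sequence the closest wtf paralogs, especially antidote-only ones, in both final parents. Even in isogenic crosses, gene conversion can occasionally turn one into a suppressor, so avoid isolates with newly copied driver sequence.
4. Freeze three independent isolates plus wild-type siblings, and check that the isolates give matching transmission.

If the background is different or uncertain, redo the knockout in your fluorescent strain with natMX (100 µg/ml nourseothricin) and roughly 500 bp homology arms, since crossing could bring in other drivers or suppressors. Save Cas9 for markerless edits.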